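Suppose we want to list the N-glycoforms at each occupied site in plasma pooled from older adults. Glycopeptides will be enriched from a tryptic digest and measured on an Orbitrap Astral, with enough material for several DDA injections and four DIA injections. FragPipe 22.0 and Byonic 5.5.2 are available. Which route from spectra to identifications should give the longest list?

Each DIA scan contains fragments of everything isolated in one window, so identification needs candidate precursors. These can come from a library or from the MS1 scan.

A library candidate must be identified in DDA and then survive export. If DDA identifies N glycopeptides and a fraction r survives, the DIA search can find at most rN. With FragPipe's default glyco-N-DIA workflow, r is little more than one half. Better DIA spectra cannot raise that ceiling.

MS1 candidates face neither hurdle, and a narrow window leaves few to consider. We therefore tile m/z 955–1655 with 3 Th windows at 30% normalized collision energy, and let Byonic derive up to two precursors per scan from MS1. We search plasma proteins at 10 ppm precursor and 20 ppm fragment tolerance, accepting matches that pass a 1% peptide false discovery rate in at least two of four runs.

Matches per run roughly double, though database size and error control may contribute. Since that filter judges only peptides, we take the direct list and verify key glycans by their Y ions and monoisotopic peaks.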